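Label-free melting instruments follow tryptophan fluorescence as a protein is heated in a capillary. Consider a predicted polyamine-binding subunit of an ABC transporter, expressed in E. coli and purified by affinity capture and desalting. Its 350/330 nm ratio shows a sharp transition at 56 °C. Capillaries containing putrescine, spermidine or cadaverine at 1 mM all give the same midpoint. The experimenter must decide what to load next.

The next run should contain the same polyamines, with protein that has been exhaustively dialysed. Binding proteins can keep host metabolites throughout purification, whichever instrument later reads the melt. Such a sample may ignore its true ligand at millimolar concentration, then gain about 10 °C with it once stripped. Equilibrium theory says excess ligand should stabilise occupied protein too, but that prediction is unsafe grounds for skipping dialysis.

Use four successive buffer changes with vigorous stirring, because released ligand rebinds and can survive a single bath. Reload 20–40 µM protein with 1–2 mM compounds, covering the whole polyamine class. If nothing moves, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative transition and retest. Only then try other classes. Verify shifts of about 2 °C or more by isothermal titration calorimetry.

This behaviour is known from only a few proteins, and retained ligand is its inferred cause. A baseline that falls below 56 °C supports that explanation, and mass spectrometry can test it directly.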